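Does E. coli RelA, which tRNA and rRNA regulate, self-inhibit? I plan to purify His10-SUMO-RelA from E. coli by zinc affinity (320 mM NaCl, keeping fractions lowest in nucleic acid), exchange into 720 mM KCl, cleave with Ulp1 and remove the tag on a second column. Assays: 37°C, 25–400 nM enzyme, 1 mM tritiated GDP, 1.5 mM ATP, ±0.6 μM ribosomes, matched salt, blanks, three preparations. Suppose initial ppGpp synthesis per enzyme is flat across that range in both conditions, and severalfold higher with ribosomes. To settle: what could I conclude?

Your titration asks whether RelA molecules inhibit one another. If they reversibly formed inactive dimers with a dissociation constant near your range, activity per enzyme would fall as concentration rose. With a constant of 100 nM, for example, the monomer fraction would drop from roughly 73% to 30% across your sixteenfold range, which you would readily see.

Carried-over RNA deserves thought, since it would be added in fixed proportion to the enzyme and could alter its activity. To hide self-inhibition, though, it would have to occupy much of the RelA or offset the decline closely under both conditions. Selecting fractions low in nucleic acid, exchanging into 720 mM KCl and running a second column all work against that, and severalfold ribosomal stimulation shows that the enzyme is not already fully activated. I would record the final A260/A280, which is very sensitive to RNA, but I would not expect contamination to explain the result.

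The more important limit is the kind of inhibition that dilution can reveal. If the C-terminal region restrains the catalytic region of the same molecule, every molecule is equally restrained at every concentration, giving a flat line. A dimer that stayed intact at 25 nM would also give one, as would association too weak to matter at 400 nM. A very tight dimer is the less likely reading, and mass photometry could check it.

You could conclude that RelA shows no concentration-dependent self-inhibition between 25 and 400 nM, with or without ribosomes, and that ribosomes stimulate it severalfold. That argues against reversible dimerisation as the main control in this range. Intramolecular autoinhibition remains open: ribosomal stimulation fits its relief but does not prove it. To test that, compare full-length RelA with C-terminal truncations, looking for higher ribosome-free activity per enzyme.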